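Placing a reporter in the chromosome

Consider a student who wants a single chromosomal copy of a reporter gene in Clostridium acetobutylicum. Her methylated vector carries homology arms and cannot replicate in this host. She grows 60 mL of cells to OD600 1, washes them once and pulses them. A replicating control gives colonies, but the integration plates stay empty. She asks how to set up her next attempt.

Integration requires both uptake and rare recombination, so cells adequate for a replicating control may yield no integrants. The chief remedy is to harvest earlier, at OD600 0.2–0.25. Grow about 320 mL to offset the lower density, wash twice in ice-cold anaerobic electroporation buffer and resuspend in 1.6 mL. Add DMSO to 10%, which reportedly also allows storage at −80°C. Even good cells give only ten to twenty integrants. Because the improvement has not held in every laboratory, first confirm it by transforming old and new preparations with the replicating control.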